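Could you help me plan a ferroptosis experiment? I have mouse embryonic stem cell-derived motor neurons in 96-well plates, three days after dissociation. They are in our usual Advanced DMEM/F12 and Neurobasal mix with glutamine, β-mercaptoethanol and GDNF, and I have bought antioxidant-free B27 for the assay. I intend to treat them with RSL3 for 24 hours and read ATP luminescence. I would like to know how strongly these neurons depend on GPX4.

Leave β-mercaptoethanol (BME) out of both the treatment medium and the RSL3 dilutions, and wash off the old medium gently. Although RSL3 inhibits GPX4 downstream of the cysteine that BME supplies, this thiol can still block the killing. Sensitive neurons may then look resistant, even in antioxidant-free B27.

Findings differ between labs, so check this by splitting one differentiation and titrating RSL3 with and without BME. Give each medium its own vehicle wells, confirm that the neurons tolerate the omission, and judge their sensitivity from the BME-free curve.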